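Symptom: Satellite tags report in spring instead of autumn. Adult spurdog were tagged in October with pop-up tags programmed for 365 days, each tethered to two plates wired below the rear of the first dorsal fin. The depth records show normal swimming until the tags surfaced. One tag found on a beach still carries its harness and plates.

The wires have probably migrated out through the thin muscle, which can happen after six to seven months. On future sharks, move the plates forward until the front wire crosses the cartilage at the base of the first dorsal spine. Feel for firmer resistance as the needle enters it, and miss both the hard spine and the backbone. Keep the rear wire parallel, in muscle. Find the depth on a similarly sized carcass beforehand. Field evidence is limited, so examine any recaptured shark for wire movement.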